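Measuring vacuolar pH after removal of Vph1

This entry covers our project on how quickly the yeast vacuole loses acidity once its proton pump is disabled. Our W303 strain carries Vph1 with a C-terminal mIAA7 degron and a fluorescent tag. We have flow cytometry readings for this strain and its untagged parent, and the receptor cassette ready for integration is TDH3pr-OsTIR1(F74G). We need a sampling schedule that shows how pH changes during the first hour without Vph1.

1. Replace the TDH3 promoter with ADH1 before integrating. ADH1 already supplies enough receptor. TDH3 can remove more Vph1 before treatment yet leave more afterwards, so the baseline may be disturbed while surviving pumps mask the pH change.

2. Keep the tagged strain without receptor, because only it reveals loss before treatment. Call its fluorescence N and the untagged background B.

3. Give growing cells 0.5 µM adamantyl-auxin and read fluorescence, F, at 0, 15, 30, 60, 90 and 120 minutes. Calculate basal loss as 1 − (F(0) − B)/(N − B) and the fraction remaining as (F(t) − B)/(F(0) − B).

4. Start pH readings at time zero and take them frequently. With ADH1, expect about 90% of Vph1 to be gone in 30 minutes and over 95% in 60, so late sampling could miss the response.

5. If Vph1 levels off above 10%, compare ADH1 with the weaker RNR1 promoter before adding receptor, which could worsen the plateau. The penalty for excess receptor is known from few proteins, so let your own curves decide.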